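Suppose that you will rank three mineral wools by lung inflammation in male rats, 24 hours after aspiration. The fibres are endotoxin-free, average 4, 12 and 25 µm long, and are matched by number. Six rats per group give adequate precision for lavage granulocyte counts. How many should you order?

**Model answer.** The six assumes that what is collected represents what is there. When collection misses more in some groups, replication only makes a biased comparison precise. In bacterial profiling, discarding reads from a second, related gene similarly shrinks some species far more than others.

Here the omission would be cells that stay in the lung. In mice, lavage can understate inflammation from long mineral fibres enough to reverse a ranking, possibly because congested regions release few cells. Suspect the same in rats.

Order six per group for lavage plus others, say four, for histology, including vehicle, short-fibre and long-fibre controls. That makes sixty. Fix the unlavaged lungs at 24 hours, score every lobe blind, and rank on both readouts, leaving severe lesions with modest counts unresolved.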